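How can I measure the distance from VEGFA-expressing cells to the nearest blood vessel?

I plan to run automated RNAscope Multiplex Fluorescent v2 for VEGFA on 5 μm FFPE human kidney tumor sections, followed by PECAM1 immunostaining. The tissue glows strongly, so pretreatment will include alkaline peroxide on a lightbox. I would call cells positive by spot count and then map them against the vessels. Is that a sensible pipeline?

Move the bleach first, because your map depends on which cells score positive. Bleaching ahead of hybridization worsens RNAscope staining, though the evidence is anecdotal.

After AMP3, rinse in PBS and give the slides 30 minutes on a white lightbox in PBS containing 4.5% hydrogen peroxide and 24 mM NaOH. Rinse well with sterile deionized water and wash buffer. This timing gives countable spots in kidney tumor sections. Since bleach can destroy dyes, do the HRP, fluorophore and PECAM1 steps afterward. Then measure from each VEGFA-positive cell to the nearest vessel edge.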